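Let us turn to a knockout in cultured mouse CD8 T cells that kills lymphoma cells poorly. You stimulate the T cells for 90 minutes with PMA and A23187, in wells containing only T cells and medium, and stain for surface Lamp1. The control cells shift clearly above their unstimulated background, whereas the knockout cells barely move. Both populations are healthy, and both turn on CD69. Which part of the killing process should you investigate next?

You should go after the granules. Before saying so, I always ask what was in the well. When targets are present, much of the Lamp1 signal depends on integrins gripping them, even though the drugs have bypassed the T cell receptor. A cell that cannot hold on then shows normal CD69 and poor secretion, just like a fusion mutant.

But our wells held no targets, and the controls gave a clear response. Failed target contact cannot explain this difference, so the usual secretory interpretation stands.

First, stain permeabilised cells for total Lamp1 and granzyme B, to see whether there are granules to release. Next, image whether those granules gather at the centrosome and travel with it to the synapse. Finally, use TIRF microscopy to ask whether they dock and fuse. Put the gene back to confirm that it restores whichever step fails.

What we know about these drug responses comes largely from mouse cultures, and laboratories disagree, so verify the gap between resting and stimulated controls whenever you repeat the assay.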